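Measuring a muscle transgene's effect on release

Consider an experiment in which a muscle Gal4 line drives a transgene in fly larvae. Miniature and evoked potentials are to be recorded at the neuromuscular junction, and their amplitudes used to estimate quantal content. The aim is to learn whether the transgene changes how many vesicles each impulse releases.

Use identically reared heterozygous driver larvae as the baseline. MHC-Gal4 alone gives smaller miniatures and raises quantal content above wild type, by about a third at 25°C and half at 30°C.

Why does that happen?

Quantal content is evoked amplitude divided by miniature amplitude, and evoked responses stay nearly normal. Why miniatures shrink is unsettled: Gal4 itself or stock background could be responsible.

Either way, measure your driver's offset and read both amplitudes. Judge the transgene against the driver, without also requiring quantal content to differ from wild type.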